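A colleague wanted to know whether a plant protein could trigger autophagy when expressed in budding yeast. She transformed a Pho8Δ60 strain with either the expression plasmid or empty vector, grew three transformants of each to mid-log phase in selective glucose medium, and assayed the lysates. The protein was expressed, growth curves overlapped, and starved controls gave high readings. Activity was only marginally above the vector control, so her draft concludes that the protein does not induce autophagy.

That conclusion is premature. Her cells were diluting activated reporter as they multiplied, which can reduce real induction to a marginal difference. Overlapping growth curves do not undo this, and starved controls read high partly because they stop dividing.

She should arrest both sets with freshly prepared hydroxyurea at 200 mM and compare specific activity initially and after four and eight hours. Accumulation confined to expressing cells would support induction. Since the evidence comes from one yeast mutant, she should check that her cultures slow down and retain Sch9 phosphorylation, the sign of active TORC1.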